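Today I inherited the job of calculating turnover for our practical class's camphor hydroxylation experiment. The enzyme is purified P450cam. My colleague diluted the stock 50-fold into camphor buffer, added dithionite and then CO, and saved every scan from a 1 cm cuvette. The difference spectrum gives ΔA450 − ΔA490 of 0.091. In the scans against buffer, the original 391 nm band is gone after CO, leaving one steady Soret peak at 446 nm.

A CO difference signal arises when dithionite reduces the heme iron and the ferrous enzyme binds CO, moving its absorbance to about 450 nm. It therefore counts only molecules that were reduced. That matters for an enzyme such as CYP11B1, which stays partly ferric even with saturating substrate. There I would swap substrate for 5 mM Cymal-5 and verify conversion, or measure the unreduced substrate complex at 393 nm.

Here I have P450cam, and the scans against buffer already answer the question. Leftover camphor-bound ferric enzyme would still peak near 391 nm, but that band has disappeared. The single steady peak also gives me no reason to suspect decay or P420. Conversion is complete, so the standard calculation applies.

Dividing 0.091 by the usual coefficient of 0.091 per µM per cm gives 1.0 µM in the cuvette. The stock is therefore 50 µM. I'll use that to work out the enzyme in each class reaction and divide the product formation rates by it. No further measurement is needed.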